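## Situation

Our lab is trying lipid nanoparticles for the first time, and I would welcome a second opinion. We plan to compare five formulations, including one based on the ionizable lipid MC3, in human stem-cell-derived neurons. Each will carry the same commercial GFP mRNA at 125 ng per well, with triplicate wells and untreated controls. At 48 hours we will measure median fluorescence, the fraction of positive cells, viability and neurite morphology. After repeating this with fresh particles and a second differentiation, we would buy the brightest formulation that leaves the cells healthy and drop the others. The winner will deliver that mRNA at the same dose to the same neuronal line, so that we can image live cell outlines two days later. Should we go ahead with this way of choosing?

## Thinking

The decision is which formulation gives bright, healthy neurons with one mRNA, at one dose, in one line, after two days. The screen would mislead if something changed the ranking between selection and use.

The most specific candidate is the medium. It is known that MC3 particles depend substantially on apolipoprotein E for uptake, and serum-free neuronal cultures with few astrocytes may supply little of it. MC3 could therefore look poor despite performing well elsewhere. That would undermine a general claim about the lipids, but no such claim is intended. A formulation that is dim in these cultures would also be dim in the planned imaging, and supplementing the screen could select a winner for conditions that will never be used.

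Timing and dose raise a similar possibility. One formulation might peak at 24 hours, while another might be toxic at 125 ng but excellent at a lower dose. Neither matters here, because the application uses exactly the tested dose and interval.

Brightness could also be the wrong measure for seeing outlines. A few intense cells might conceal poor coverage, or dying cells might round up and autofluoresce. However, the median resists a bright minority, the positive fraction reports coverage, and untreated wells establish background. Viability and neurite morphology address the more serious risk that delivery changes the shapes being imaged. Ordinary GFP spreads through the cytoplasm, so greater brightness in healthy cells should generally make their processes easier to see.

Finally, the winner might reflect a lucky particle preparation or an unusually receptive batch of neurons. Triplicate wells alone would not reveal that, but the repeat with fresh particles and a second differentiation challenges both. Two rounds may not separate close competitors, although either would then serve the purpose.

None of these objections survives the match between the screen and its intended use. Confidence in this way of choosing is high, and the comparison should go ahead as planned.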